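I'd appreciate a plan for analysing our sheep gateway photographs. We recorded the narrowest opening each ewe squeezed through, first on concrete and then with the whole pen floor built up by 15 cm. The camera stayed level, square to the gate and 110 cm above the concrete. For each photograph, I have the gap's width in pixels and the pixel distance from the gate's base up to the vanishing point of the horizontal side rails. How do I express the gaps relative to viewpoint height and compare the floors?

Subtract the floor rise from the lens height, giving 110 cm on concrete and 95 cm on the platform. Dividing pixel width by the base-to-vanishing-point distance gives the gap in units of that height. Multiply by 110 or 95 cm as appropriate, then compare widths within ewes.

Had people judged passability from these pictures, you would need each viewer's perceived eye level, which can depart from the vanishing point and follow a floor upward. Your pictures serve only to measure real gaps, so the camera's geometry is all you need.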